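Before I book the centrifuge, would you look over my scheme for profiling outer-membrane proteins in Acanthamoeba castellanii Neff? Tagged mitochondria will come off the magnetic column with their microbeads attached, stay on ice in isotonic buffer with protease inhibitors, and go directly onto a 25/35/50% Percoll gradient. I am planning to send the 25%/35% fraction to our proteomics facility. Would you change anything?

Your chosen fraction is correct. The time to plan for a different one is when bead-purified Acanthamoeba mitochondria receive a short proteinase K treatment before loading, which puts their main band at 35%/50%. Your sample stays cold with inhibitors and is never digested. The attached microbeads don't alter the choice, since untreated mitochondria reach 25%/35% with or without them.

Here is how I would run the day:

1. Prepare each tube with 2 mL of 50% Percoll at the base, 2 mL of 35% in the middle and 4 mL of 25% on top. Bring every solution to 0.28 M sucrose.
2. Keep the column eluate chilled and lay it gently on the gradient.
3. Use a swinging-bucket rotor at about 42,000 g for 60 minutes, holding it at 4 °C.
4. View the tube to find the main band, then withdraw roughly 2 mL around it.

You have no need for an extra comparison or a new collection height. Book the run and send the facility your 25%/35% material.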